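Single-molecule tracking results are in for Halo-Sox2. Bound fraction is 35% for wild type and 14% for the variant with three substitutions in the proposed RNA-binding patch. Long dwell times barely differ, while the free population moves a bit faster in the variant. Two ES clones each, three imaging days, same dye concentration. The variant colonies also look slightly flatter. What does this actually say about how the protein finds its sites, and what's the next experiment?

The patch seems to help Sox2 get onto chromatin, with little effect on how long it stays once stably bound. In a simple two-state model with an unchanged off-rate, going from 35% to 14% bound means a roughly threefold lower effective association rate. Faster free diffusion fits with losing brief, unresolved contacts that help it sample sites. However, bound fraction includes short events too, so calculate the frequency of long binding events before claiming a slower search for specific targets.

The data don't yet implicate RNA. If the substitutions remove positive charge, weaker nonspecific DNA binding would look just the same. So could a weakened contact with a chromatin-bound protein. The flatter colonies also matter, since early differentiation could lower binding through changes in chromatin or partners such as Oct4.

I'd therefore next track both Halo proteins after a short, low induction, around 12 to 24 hours, in cells that retain untagged wild-type Sox2. If the gap persists in undifferentiated cells at matched nuclear levels, it belongs to the protein. Use 5 to 10 ms frames for bound fraction and about 500 ms for dwell times, with Halo-H2B as a control, because bleaching can make different dwell times look identical. Meanwhile, stain your existing clones for Oct4 and Nanog, and check Sox2 abundance and nuclear localization, since equal dye doesn't mean equal protein.

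To separate RNA from DNA, titrate the purified proteins against motif DNA, nonspecific DNA and RNA by fluorescence anisotropy, adding nucleosome gel shifts if you can. Those assays would miss a lost protein contact, so also compare co-IP of known partners from nuclease-treated extracts of the induced cells, normalized to recovered Halo-Sox2. Weaker RNA binding with intact DNA, nucleosome and partner binding would support an RNA-assisted search. If any of those weaken along with RNA binding, test the three substitutions singly for one that separates them, alongside an equivalent charge change outside the patch. I wouldn't lean on RNase or transcription inhibitors in the tracking experiments, because both alter chromatin broadly.

For now, you can write that the substitutions reduce chromatin association without detectably changing long-lived residence.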